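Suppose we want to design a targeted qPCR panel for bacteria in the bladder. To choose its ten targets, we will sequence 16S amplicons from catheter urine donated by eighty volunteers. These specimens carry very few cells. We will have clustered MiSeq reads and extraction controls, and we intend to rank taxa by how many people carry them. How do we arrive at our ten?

Before you count carriers, judge every detection against the dominant contaminant in that same specimen. Your ranking is only as good as those individual calls.

You might prefer to strike out whatever appears in the controls. But minor contaminants are sporadic. Many will land in a urine reaction and in none of your controls, and you will count them as carriage. You could also strike out an abundant resident because a control held a trace of it.

So first establish that you have something to measure against. Take one blank extract and set up five PCRs from it. Divide it before amplification, because dividing afterward conceals the variation. Most species will show up once. What you hope to see is a dominant contaminant running through all five.

If you do, clear away clusters below 50 reads and write down the five biggest contaminants in each extraction control. Now find the most abundant of those in each specimen. Imagine it has 3,000 reads. A taxon above 3,000 is accepted, even with traces in controls. From 600, which is twenty percent, up to 3,000, a taxon is likely, but only if no blank has it. Below 600, omit it.

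Twenty percent is a starting value, unproven across kits or in diverse sparse communities. Divide each blank taxon's abundance by that of its replicate's top contaminant, and draw your line where sporadic taxa start piling up. Check the line with a diluted mock community of staggered abundances, and again when reagent lots change.

There is a price. Some real taxa under roughly ten copies per PCR will vanish, and this comparison cannot settle a resident that is itself a dominant contaminant.

What if the blanks or a specimen offer no reference? Measure load. Substantial load lets you accept the taxa. Low load calls for replicate PCRs, counting only reproducible taxa that controls leave unexplained.

Then tally accepted and likely detections separately, and choose your ten primarily from the accepted tally.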